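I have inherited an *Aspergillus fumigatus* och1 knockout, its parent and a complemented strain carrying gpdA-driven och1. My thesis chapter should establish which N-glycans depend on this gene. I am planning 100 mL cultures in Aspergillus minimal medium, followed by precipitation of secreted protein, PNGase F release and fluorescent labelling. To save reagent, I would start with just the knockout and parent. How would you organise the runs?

Run all three strains, and grow them in Sabouraud broth alongside minimal medium. In minimal medium, expect the parent to lack detectable Och1 products, leaving your knockout nothing to lose.

Per litre, use 40 g glucose, 5 g pancreatic casein digest and 5 g peptone, adjusted to pH 5.6. Incubate for three days at 37 °C, a workable but unoptimised condition. Deal with broth glycans by sharing one batch and labelling an uninoculated sample too.

With Man5GlcNAc2 to Man9GlcNAc2 standards, identify the dominant cores, most bearing one galactofuranose. Then search for additional peaks, including far beyond Man9. Count those present in the parent, absent from knockout and blank, and restored in the complement. Their identities need mass spectrometry and mannosidase digestion.

The gpdA strain earns its reagent because extra peaks in its minimal medium culture show that the enzyme can work there, although it may overstate natural amounts. The medium effect is documented in only one background, so your paired cultures will check it in yours.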